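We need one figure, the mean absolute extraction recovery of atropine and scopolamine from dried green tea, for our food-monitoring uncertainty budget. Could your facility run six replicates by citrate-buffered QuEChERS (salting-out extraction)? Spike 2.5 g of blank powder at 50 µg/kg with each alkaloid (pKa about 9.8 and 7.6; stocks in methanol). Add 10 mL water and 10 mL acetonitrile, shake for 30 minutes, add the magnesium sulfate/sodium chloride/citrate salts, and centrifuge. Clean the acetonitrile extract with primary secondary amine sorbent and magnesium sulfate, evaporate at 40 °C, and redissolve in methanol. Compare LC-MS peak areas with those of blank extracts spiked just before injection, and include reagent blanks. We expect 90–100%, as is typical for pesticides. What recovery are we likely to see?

The measured recovery compares analyte carried through the procedure with analyte added to a finished blank extract. Both are injected in the same tea matrix, so ion suppression should cancel, as should any effect of methanol on peak shape. The spike is 125 ng, giving at most 12.5 ng/mL in the acetonitrile, which is within normal LC-MS capability. A shortfall would therefore represent real loss.

Neither alkaloid is appreciably volatile at 40 °C. Both are esters, but hydrolysis is slow in mild acid, and contact with the basic sorbent is brief. Primary secondary amine mainly retains acids and polyphenols, so it should not strongly bind these bases. The water and 30 minutes of shaking provide for hydration of the powder.

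The remaining step is partitioning, where the comparison with pesticides weakens. Most pesticides that give 90–100% are neutral at the citrate buffer's pH of about 5–5.5. At pH 5.3, the neutral fraction is approximately 10^(5.3 − 9.8), or 0.003%, for atropine and 10^(5.3 − 7.6), or 0.5%, for scopolamine. Both are therefore almost entirely water-soluble cations when the phases separate.

This does not imply near-zero recovery, because the acetonitrile layer contains water and can accept organic cations as ion pairs, helped by the high salt concentration. With similar phase volumes, however, 90% recovery requires a distribution ratio of about nine, which is demanding for small, polar cations. Ratios of one to three would give 50–75%, and binding to tea solids could lower this further. Analyte left behind is discarded, while the reference spike never faces that loss.

Recovery is thus likely to fall below 90–100%, with roughly 50–75% a tentative expectation, and the two alkaloids may differ. An alkaline partition should raise it, but would describe a different method. An uncertainty budget needs the recovery of the procedure actually used for monitoring, and this design measures that correctly even if it is low.

The six replicates should be run as specified, with the measured mean and its standard uncertainty entered separately for each alkaloid in place of the assumed 90–100%.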